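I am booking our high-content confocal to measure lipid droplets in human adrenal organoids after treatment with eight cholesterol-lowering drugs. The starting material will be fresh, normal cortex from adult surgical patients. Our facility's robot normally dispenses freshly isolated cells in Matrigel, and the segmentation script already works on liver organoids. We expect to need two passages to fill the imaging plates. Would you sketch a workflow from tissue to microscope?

Skip the robot's gel step and grow these organoids floating, moving them to imaging plates only for the assay. Adult adrenal cells divide little and build organoids by gathering together, which gel probably obstructs. Embedded, they grow attached, and passaging loses most of them.

1. Treat 24-well plates with 1.6% Pluronic F-127 in PBS (two hours, room temperature), then rinse twice with PBS.
2. Dissociate minced tissue with 1,000 U/mL collagenase I for 30 minutes at 37°C. Stop with 10% serum and filter through 70 µm mesh.
3. Dispense about 30,000 cells per well in matrix-free organoid medium containing WNT3A, R-spondin1, EGF, FGF2, FGF7 and FGF10 at 200, 500, 50, 50, 25 and 100 ng/mL respectively.
4. Refresh every third day without aspirating the clusters.
5. Dose and image by passage three, after which growth slows sharply.

Expect plentiful droplets even in controls. Evidence on matrices is limited, so if imaging requires one, try it on spare cells and check their recovery first.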